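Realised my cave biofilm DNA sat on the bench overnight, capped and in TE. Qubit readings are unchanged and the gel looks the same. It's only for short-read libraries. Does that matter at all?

No, your DNA should be fine, so go ahead with the libraries. Purified DNA is stable in TE at room temperature for much longer than one night, because Tris holds the pH steady and EDTA binds the magnesium that most nucleases need. The unchanged Qubit readings and gel back that up, and short-read preparation breaks the DNA into pieces of a few hundred bases anyway. There's no need to re-extract, run extra checks or add PCR cycles.

The one thing worth checking has nothing to do with the night on the bench. Standard TE contains 1 mM EDTA, which can interfere with some enzymatic fragmentation and tagmentation kits, so see what yours tolerates. If it is sensitive, dilute concentrated samples in 10 mM Tris at pH 8, or do a 1.8x bead cleanup on dilute ones and elute in the same buffer. Low-EDTA TE, at 0.1 mM, is generally fine as it is, and either version suits mechanical shearing. If a facility is making the libraries, just tell them which buffer you used.

Give the tubes a flick and a quick spin before opening them to collect any condensation from the lids. Keep them in the fridge if you're preparing libraries within the next week or two, or at minus 20 °C for longer storage.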